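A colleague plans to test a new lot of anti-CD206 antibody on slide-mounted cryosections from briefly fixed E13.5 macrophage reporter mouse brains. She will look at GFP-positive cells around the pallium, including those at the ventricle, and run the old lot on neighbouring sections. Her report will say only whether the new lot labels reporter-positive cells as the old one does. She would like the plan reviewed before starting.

The essential step is to compare CD206 and GFP within individual cells, using the same staining and imaging settings for both antibody lots. Include a section without primary antibody to judge background, and check that GFP does not bleed into the antibody channel.

Cryosections do cause trouble in the E13.5 pallium when the result is the number or location of ventricular surface macrophages. They retain markedly fewer on that surface than are present in life, and some cells lie in the lumen or on the slide. Such measurements call for overnight whole-embryo fixation and thick vibratome slices stained within agarose.

Her report, however, concerns only whether an antibody labels the cells in front of her. A macrophage that has shifted can still show both signals, and a missing one does not change the staining of those that remain. She needs enough intact GFP-positive cells to judge each lot, and can stain additional sections if they are scarce. The plan is approved with routine cryosections.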